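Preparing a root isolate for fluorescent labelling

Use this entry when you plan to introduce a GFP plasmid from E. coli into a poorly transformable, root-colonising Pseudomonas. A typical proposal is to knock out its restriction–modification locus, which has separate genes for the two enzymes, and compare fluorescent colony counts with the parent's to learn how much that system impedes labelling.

An unchanged colony count can mean that one barrier has replaced another.

1. Delete the endonuclease alone, because methyltransferase loss can awaken a methylation-dependent nuclease in some strains.
2. Before relying on a full knockout, compare equal doses of its own, parental and E. coli plasmid in it. Clearly favouring its own over parental plasmid suggests such a nuclease.
3. If another barrier appears, resupply the methyltransferase beside an empty-vector control to test for repression.
4. Report restriction as endonuclease-mutant efficiency divided by parental efficiency, using E. coli plasmid with unprotected sites.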